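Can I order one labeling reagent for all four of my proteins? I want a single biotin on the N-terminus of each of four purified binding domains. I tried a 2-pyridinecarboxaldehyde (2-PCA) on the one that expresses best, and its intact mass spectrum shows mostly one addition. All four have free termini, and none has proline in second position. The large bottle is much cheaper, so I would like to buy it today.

Hold the order, because yield, site and stability all depend on the protein–reagent pair. Try aliquots of every domain with two different 2-PCAs and a triazolecarbaldehyde (50 µM protein, 100 equivalents, phosphate, pH 7.5, 37 °C, 23 hours). Take spectra before and after 24 hours of cold dialysis. If double additions survive, even the single additions may be misplaced, so map them by digestion and tandem mass spectrometry or switch reagent. How often this happens is unknown. Buy whatever leaves each domain with the most correctly placed single biotin after your intended storage time under dialysis.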